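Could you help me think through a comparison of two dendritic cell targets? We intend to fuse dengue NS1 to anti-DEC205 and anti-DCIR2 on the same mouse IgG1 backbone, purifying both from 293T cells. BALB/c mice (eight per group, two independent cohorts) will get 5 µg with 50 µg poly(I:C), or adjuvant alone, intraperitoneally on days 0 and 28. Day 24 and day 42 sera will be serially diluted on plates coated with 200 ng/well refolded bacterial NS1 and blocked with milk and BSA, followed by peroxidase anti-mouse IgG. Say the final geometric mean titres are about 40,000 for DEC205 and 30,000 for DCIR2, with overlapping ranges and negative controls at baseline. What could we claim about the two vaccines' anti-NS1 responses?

I'll follow the NS1 first. It leaves 293T cells glycosylated and attached to antibody, and some could be clipped off before injection. However, both constructs share a backbone, host and purification, so I have no reason to expect a severalfold difference in delivered antigen, and a gel would reveal one. In the mouse, some reaches the intended dendritic cells and some is taken up elsewhere. That doesn't spoil a comparison of the vaccines, although without a non-targeting NS1 fusion I can't credit the response to targeting.

Next, the induced antibodies reach the plate. Those against the carrier or 293T contaminants wash away, as do any needing glycans or a fold that bacterial NS1 lacks. To hide a real difference, that missed fraction would have to be large and unequal between groups, which seems unlikely with the same NS1 in both.

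Finally, the secondary detects bound mouse IgG. Could that include leftover vaccine? It shouldn't, since the fusion carries NS1 rather than binding it, and little remains two weeks after 5 µg.

I would claim that both vaccines, with poly(I:C), induce strong anti-NS1 binding IgG of similar magnitude, with no evidence here that either is superior. The 1.3-fold gap is less than one twofold dilution step. Assuming a standard deviation of one such step and 16 mice per vaccine, the ratio's 95% interval is roughly 0.8 to 2.2, so a modest difference remains possible. These titres don't establish equal subclass profiles, avidity, T cell responses or protection.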